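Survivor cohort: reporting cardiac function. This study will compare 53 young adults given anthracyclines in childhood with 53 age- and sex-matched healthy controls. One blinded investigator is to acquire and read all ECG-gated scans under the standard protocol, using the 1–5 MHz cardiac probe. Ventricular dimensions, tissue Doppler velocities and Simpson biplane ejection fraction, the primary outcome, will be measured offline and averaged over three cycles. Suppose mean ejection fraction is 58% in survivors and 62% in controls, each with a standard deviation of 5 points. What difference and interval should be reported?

Let's put the arithmetic up first. Survivors minus controls gives 58 − 62, or −4 percentage points. With 53 people per group and a standard deviation of 5, the standard error is 5 times the square root of 2/53, which is 0.97. On 104 degrees of freedom we multiply by 1.98, giving a margin of about 1.9 points.

Now, could boundary tracing undermine that? Simpson's method depends on where we draw the endocardium, and repeat readings can differ by several points, which matters when following one patient. Here, though, we are comparing means, and random tracing error is already included in the observed standard deviation. We shouldn't add it again. The spread would have to be about 10 points, twice what we have, for the interval to reach zero.

What about a systematic error? With one reader we have no differences between observers, and a consistent habit of tracing generously largely cancels between groups. We would need a bias of about 2 points specific to survivors to lose significance, and 4 to erase the difference. With blinding and the same probe and protocol throughout, nothing described suggests that.

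We should also consider the matching. If participants were individually paired, we would use the standard deviation of the paired differences. Age and sex probably induce only a modest correlation in young adults, so that would narrow the interval slightly at most. The summaries given support the independent-groups calculation.

We therefore report that mean ejection fraction was 4.0 percentage points lower in survivors than in controls (58% versus 62%; difference −4.0, 95% confidence interval −5.9 to −2.1; p < 0.001). That is a modest reduction in average systolic function, with the survivor mean still within the normal range.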